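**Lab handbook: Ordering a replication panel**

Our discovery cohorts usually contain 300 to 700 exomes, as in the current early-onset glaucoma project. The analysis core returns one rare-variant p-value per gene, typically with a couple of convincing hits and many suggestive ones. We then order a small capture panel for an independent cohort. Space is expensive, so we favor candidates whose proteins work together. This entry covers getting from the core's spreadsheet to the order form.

1. **Rank all m genes by ascending p-value and calculate q(i) = min[m × p(j)/j] over j ≥ i.** This puts them on a false discovery rate (FDR) scale.
2. **Shortlist network genes with q < 0.5, or the best 20 network genes if fewer pass.** You will usually need that fallback. This step largely determines the panel, because HotNet2, our network tool, essentially filters what it receives. A 0.05 cutoff loses real genes and may prevent a run, while local FDR inflection points are unstable. Supplying 50 or 100 genes can make most of the resulting candidates false.
3. **Run HotNet2 with heat −log p for the shortlist and zero elsewhere.** Connections help distinguish modest true signals from chance.
4. **Record results at all four δ edge thresholds.** None is established as best, so note recurring genes.
5. **Review each candidate's variants before ordering.** In our smallest cohorts, roughly half the members could be wrong.
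6. **Add strong unconnected hits.** HotNet2 overlooks them.

These cutoffs rest on simulations. To check a result, repeat testing, shortlisting and diffusion with permuted case labels.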